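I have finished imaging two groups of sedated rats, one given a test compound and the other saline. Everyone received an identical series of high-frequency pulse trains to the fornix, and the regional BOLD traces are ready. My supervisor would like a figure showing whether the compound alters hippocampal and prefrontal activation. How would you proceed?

A quick plot of group means could credit the compound with a chance difference in afterdischarges. Roughly half of rats show a lingering first hippocampal response, their probable signature. Those rats later give larger hippocampal and sometimes smaller prefrontal responses, even after baseline correction.

Begin by having someone mask the groups. View each hippocampal trace relative to its starting baseline, without filtering away slow signal. If first-train recovery times form two clusters, assign each session to the lingering or brief class for all regions. Otherwise, do not force a division.

Next, measure percent change against the 12 seconds preceding each train. Find the late plateau and average it within each rat. Plot compound against saline within each class and fit amplitude ~ treatment × state. Repeat for time to peak.

Show class counts and the whole-group result beside the figure, since a compound that changes class membership can bias within-class comparisons. The marker is indirect and comes from small medetomidine datasets, so seek electrophysiological confirmation.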